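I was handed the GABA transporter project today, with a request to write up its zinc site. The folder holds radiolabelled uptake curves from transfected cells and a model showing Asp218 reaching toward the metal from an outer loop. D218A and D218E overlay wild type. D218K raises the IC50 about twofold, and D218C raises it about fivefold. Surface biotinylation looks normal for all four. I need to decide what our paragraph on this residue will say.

I am tempted to lead with the two curves that moved. But could they move if Asp218 were nowhere near zinc? They could, since a positive charge acts over a distance and a new thiol can make its own metal contact. Alanine asks most directly whether the native side chain matters, and nothing changed. Tolerance of glutamate adds no evidence of contact either.

So I should distrust the loop before explaining away the alanine. I cannot exclude Asp218 outright, because the remaining ligands might hold zinc without it.

First I will search outward- and inward-facing models for other exposed candidates and order their alanine mutants. After checking expression and uptake, I will titrate them from submicromolar to millimolar zinc, with wild type and an essential-ligand mutant as references. I will record both potency and the extent of high-affinity inhibition.

The evidence behind this caution is narrow, and labs disagree, so I also want a zinc-bound structure in which to check the distances myself.

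For now I will write, "The Asp218 side chain is unnecessary for inhibition, and its predicted contact is in doubt."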